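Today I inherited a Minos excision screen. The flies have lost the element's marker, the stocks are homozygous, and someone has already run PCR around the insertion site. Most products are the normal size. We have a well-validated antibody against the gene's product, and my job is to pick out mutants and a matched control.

Each stock comes from a separate cut and repair, and my gel shows only the immediate neighborhood. Protein can vanish despite complete excision and intact exons, so a normal band justifies neither discarding a stock nor making it my control. Only one documented allele shows this, and I will have to check my own. I will first stain every stock beside positive and null controls, then test weakly staining ones for complementation over a deficiency. Those that fail get the whole locus sequenced, introns too. My control must show normal protein and phenotype.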